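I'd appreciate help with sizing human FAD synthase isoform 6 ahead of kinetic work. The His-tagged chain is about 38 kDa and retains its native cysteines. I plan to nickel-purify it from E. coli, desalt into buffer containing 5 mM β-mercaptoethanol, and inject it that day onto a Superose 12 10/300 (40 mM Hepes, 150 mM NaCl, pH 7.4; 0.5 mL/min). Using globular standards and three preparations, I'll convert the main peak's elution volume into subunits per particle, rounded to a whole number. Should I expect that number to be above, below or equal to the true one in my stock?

Let's imagine that the standards fall on a good line and all three preparations agree, yet our subunit count is wrong. Working backwards, either the particle changed between stock and detector, or its elution volume misrepresented its mass.

We first notice that the stock contains mercaptoethanol and the listed running buffer does not. The protein leaves its reductant behind early in the column, so its cysteines could form intermolecular disulfides. To move the main peak, however, roughly half the protein would have to link up early in a passage lasting about 25 to 30 minutes. We have freshly reduced protein, becoming more dilute, at pH 7.4 with no added oxidant. Air oxidation under those conditions generally takes hours or longer. Trace nickel could help it along, but a small shoulder is much likelier than a new main peak.

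Could dilution instead pull a real oligomer apart? We dilute roughly five- to tenfold on the column, so we would need a rapidly exchanging complex with a dissociation constant near our working concentration. That is a fairly narrow window, and nothing given places us in it.

Finally, we are measuring hydrodynamic size. A 38 kDa monomer would have to look larger than 57 kDa to round to two, which means a radius roughly 15% above that of an equivalent globular standard. A markedly elongated or disordered chain could manage that, but a short tag on a largely folded enzyme usually won't. The 150 mM salt should also limit electrostatic interactions with the resin.

So we should expect the rounded number to equal the true one in the stock, with a monomer appearing near 38 kDa or a dimer near 76 kDa. We can run the plan as written, and would only need a repeat with reductant or a different load if the peak is split or falls near a rounding boundary.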